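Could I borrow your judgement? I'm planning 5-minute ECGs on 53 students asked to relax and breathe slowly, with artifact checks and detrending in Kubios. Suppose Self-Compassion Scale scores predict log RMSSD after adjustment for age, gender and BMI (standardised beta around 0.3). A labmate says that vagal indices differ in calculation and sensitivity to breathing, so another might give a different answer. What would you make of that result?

RMSSD captures beat-to-beat changes, which are mostly vagal. High-frequency power and pNN50 draw on the same fluctuations, so they usually rank people very similarly, with correlations of roughly 0.9. Would slow breathing separate them? Below nine breaths a minute, the respiratory peak leaves the standard high-frequency band, so that index could disagree, but only because it was missing the signal. RMSSD has no such cutoff, which makes it the better choice for your protocol.

I'd keep it as the primary outcome and take the result as a modest association between greater self-compassion and higher resting vagal heart rate variability. With 53 students, the rough 95% interval is wide, about 0.03–0.57.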